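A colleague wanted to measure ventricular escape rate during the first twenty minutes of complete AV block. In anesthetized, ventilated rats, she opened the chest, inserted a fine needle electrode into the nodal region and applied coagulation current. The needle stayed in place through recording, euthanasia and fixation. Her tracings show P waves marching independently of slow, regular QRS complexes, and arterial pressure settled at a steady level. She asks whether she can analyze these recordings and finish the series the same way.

Her procedure suits her question, and she can continue. Needle ablation causes trouble in rats when the electrode has to come out of a beating heart. Heated myocardium clings to the metal, and pulling it free can open a fatal tear. For recovery surgery, that is a reason to rest a polished 0.8 mm blunt tip on the surface between the fat pad and aorta. Even there, laboratories have had differing results, so a local pilot is needed.

Here the needle remains in position until after death. Nothing is withdrawn while the heart is pumping, so that tear cannot affect the animals or their recordings. The steady pressure also gives no hint of substantial blood loss, and there is no reason to change electrodes midway through the series.

She should analyze the data as usual: confirm dissociation throughout each recording, measure RR intervals at matching times after block begins, and divide 60 by the mean interval in seconds to obtain beats per minute. She can report these as acute escape rates under anesthesia.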